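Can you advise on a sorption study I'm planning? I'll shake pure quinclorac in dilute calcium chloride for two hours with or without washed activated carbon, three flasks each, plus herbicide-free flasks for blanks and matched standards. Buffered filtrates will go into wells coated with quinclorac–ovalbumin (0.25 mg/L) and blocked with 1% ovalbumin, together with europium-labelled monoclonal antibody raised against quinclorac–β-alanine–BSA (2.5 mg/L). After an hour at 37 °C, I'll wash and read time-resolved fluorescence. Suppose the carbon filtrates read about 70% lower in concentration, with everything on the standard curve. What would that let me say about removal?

In this competitive format, less dissolved quinclorac leaves more antibody free to bind the plate, so your carbon filtrates should fluoresce more brightly. The antibody might also recognise a related quinoline such as quinmerac, but that would matter only if one were present. You are adding pure quinclorac to a defined solution, and it is stable enough that two hours of shaking should produce no appreciable related compounds. Your herbicide-free blanks and matched standards cover background from the carbon and calcium chloride, while the carbon-free flasks account for losses to glassware and filters.

Provided the triplicates agree, you can say that the activated carbon removed about 70% of the dissolved quinclorac by sorption in two hours, at that carbon dose and starting concentration. Report the mean and spread relative to the carbon-free controls, and calculate uptake per gram as the concentration difference multiplied by the solution volume and divided by the carbon mass.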